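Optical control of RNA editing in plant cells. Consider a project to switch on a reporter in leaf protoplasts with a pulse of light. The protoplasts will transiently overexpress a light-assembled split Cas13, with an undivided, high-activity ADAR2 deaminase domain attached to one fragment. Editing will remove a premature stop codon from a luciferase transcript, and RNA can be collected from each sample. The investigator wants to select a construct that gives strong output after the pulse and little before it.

Measure the deaminase-bearing fragment without a guide before redesigning anything. Light controls recruitment, but the deaminase is always active. Transiently overexpressed ADAR2 E488Q/T490A restores some stop-codon reporter signal without a guide or Cas13, and neither a new guide nor a tighter switch addresses that source.

First, prepare the reporter alone, the reporter plus that fragment without a guide, and the complete editor in darkness and light. Second, run both the fragment and the complete editor with targeting and non-targeting guides. Third, keep deaminase expression comparable, normalize to a second luciferase on the reporter plasmid, and confirm editing by sequencing RT-PCR products. Fourth, calculate induction as the complete editor's normalized light signal divided by its dark signal. Dividing by the reporter alone hides the leak.

If the unguided fragment approaches the complete editor's dark signal, compare deaminase variants under both conditions.

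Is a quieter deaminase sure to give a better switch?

No. Less active variants leak less but also give less induced signal, so the ratio may not improve. Lowering deaminase expression is worth trying, though its benefit is unproven. The unguided signal is also known from only one reporter, and the controls above must establish how much it matters in protoplasts.

If the leak instead requires the targeting guide, see whether it survives with only the deaminase-bearing fragment. Persistence points to the guide. Do not default to shorter spacers, which can edit less well and are not known to reduce leak. Loss points to reassembly, so compare split sites. In PspCas13b, N351/C350 gives less background than N761/C762.

An editor with some leak remains usable if the experiment tolerates it. Where it does not, and the unguided fragment reproduces most of the dark signal, work on the deaminase first and retain a change only if enough induced editing remains.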